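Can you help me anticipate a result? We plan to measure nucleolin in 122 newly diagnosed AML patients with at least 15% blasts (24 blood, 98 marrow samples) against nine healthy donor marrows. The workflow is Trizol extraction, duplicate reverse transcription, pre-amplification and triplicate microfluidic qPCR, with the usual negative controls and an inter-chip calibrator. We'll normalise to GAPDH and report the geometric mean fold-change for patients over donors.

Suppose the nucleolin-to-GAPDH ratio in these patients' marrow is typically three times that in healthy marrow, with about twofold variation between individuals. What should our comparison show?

You should see roughly threefold higher nucleolin in patients, and the difference should be clearly significant.

A threefold change is about 1.6 cycles. If twofold variation means a standard deviation of one cycle in each group, the standard error of the difference is about 0.35 cycles, giving a rough 95% confidence interval of 1.9-fold to 4.8-fold. Most of that uncertainty comes from having nine donors, and some individual patients will overlap the donor range.

The 24 blood samples have no tissue-matched controls, but they make up only a fifth of your patients, which limits their pull on a geometric mean. Even if their ratios were half those in patient marrow, the overall result would fall only to about 2.6-fold, and if they were double, it would rise to about 3.4-fold. Both shifts sit well within the sampling uncertainty. To erase the increase, blood would need to run a few hundred times lower than marrow, which is implausible for an abundant transcript in samples containing blasts. Your pooled comparison is fine as planned.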